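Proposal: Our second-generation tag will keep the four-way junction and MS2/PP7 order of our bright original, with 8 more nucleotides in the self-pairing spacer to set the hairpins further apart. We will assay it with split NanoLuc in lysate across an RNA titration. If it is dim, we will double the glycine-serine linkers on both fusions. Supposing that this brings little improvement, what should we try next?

Review: Your fallback loosens the tethers but leaves their anchors on a rigid helix of altered length. That length governs the direction in which each anchor points, and slack doesn't necessarily reunite partners mounted on opposite sides.

Here the anchors are the hairpins. Eight self-pairing nucleotides add about four base pairs, which behave as roughly a half turn, and this is probably why such a tag goes dark. Longer linkers offer only around 1.5-fold in this system and don't change which spacer is best. Their failure could persuade you that the hairpins are already too far apart, and that wider tags are hopeless.

The next move is to lengthen the spacer again. Around 18 nucleotides beyond the original, or nine pairs, the junction behaves as though it had completed a turn, and the added distance reduces signal without eliminating it. Rule out misfolding of the dim tag, then build additions of 12, 16, 18, 20 and 22. Compare them with both existing tags, using the original linkers and matched RNA amounts, and carry forward the one that recovers most.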